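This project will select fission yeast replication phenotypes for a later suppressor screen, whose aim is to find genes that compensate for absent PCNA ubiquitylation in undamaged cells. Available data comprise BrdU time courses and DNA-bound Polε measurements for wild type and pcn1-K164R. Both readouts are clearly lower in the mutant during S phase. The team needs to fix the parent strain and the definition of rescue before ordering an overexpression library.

Use rad18Δ as the parent, and do not define rescue by bulk BrdU or Polε. K164R appears to compromise PCNA itself: its slow synthesis is largely absent from cells lacking the Rad18 ubiquitin ligase, and its Polε deficit is not seen on deleting Rad18 or the Pli1 SUMO ligase. Screening on those readouts would probably recover genes that support a poor clamp.

Validation. Since other groups' findings are inconsistent, we will first compare wild type, K164R, rad18Δ, pli1Δ and rad18Δ K164R. A readout will qualify only if rad18Δ and K164R both affect it and their combination is no more severe.

Primary endpoint. Increased temperature sensitivity of a Polδ mutant should qualify. We will score restored growth in that background, retesting hits with Rad18 present to identify general Polδ suppressors.

Confirmation. Hits will be tested for correction of three expected rad18Δ defects: late-region delay in BrdU sequencing at 25%, 50% and 75% overall replication, diminished chromatin-bound PCNA in late S phase, and excess S1-sensitive gaps.

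Interpretation. Rescue alone will not establish that ubiquitylation helps Polδ complete Okazaki fragments, which remains a hypothesis.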